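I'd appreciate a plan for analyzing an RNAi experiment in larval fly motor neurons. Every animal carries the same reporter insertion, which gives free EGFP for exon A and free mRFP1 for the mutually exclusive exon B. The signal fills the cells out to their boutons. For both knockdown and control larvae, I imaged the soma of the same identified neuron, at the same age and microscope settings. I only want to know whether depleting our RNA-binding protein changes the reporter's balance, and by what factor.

Most people would start by dividing red by green and comparing the genotypes, and that is the right approach here.

Trouble arises when one group is measured in terminals and another in somata, or when the two compartments are pooled. Even freely diffusing reporters can favor the dominant exon more strongly in terminals, and a color swap is then used to tell an exon-linked shift from a color artifact. All your values come from the soma of one neuron type, so that difference cannot enter. You also want a fold change from a single construct, in which a shared red-to-green detection factor cancels. You can proceed with the images you have.

1. Code the files so that you are blind to genotype. Outline each soma by one consistent rule, and use the same outline for both channels.

2. Exclude saturated cells and avoid mRFP1 aggregates, applying the same criteria to both groups.

3. Subtract local background from each channel, and confirm that the dimmer signal is clearly above it.

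4. Calculate log2(red/green) for each cell. Average these values within each larva, since animals are your independent replicates.

5. Subtract the control mean from the knockdown mean and call the difference d. Use a two-sided Welch test, or a linear model that includes imaging day if you collected both groups over several sessions.

6. Report 2 raised to the power d as the fold change in B:A reporter output, and transform the confidence limits in the same way. A value above one means that knockdown moves the balance toward B. Plot every larva alongside the estimate.

Describe the outcome as a relative change in the somatic reporter ratio of this neuron. It does not give the native percentage of either exon, but your question does not require that number.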